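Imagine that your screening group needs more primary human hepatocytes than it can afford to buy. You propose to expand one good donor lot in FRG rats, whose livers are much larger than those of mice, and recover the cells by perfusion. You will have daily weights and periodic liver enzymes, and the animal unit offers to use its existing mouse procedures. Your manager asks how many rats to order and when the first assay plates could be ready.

Any forecast of yield depends on how many rats live to harvest, so settle the NTBC regimen first. The mouse procedure removes the drug and returns it after a set weight loss. Even with a tight limit of 10%, expect two of every three recipients to be dead by five months.

Liver failure comes fast in these animals, and waiting for the scales may mean acting too late. Among rats that become moribund, weight loss doesn't appear to keep pace with ALT and AST. We have no measure of that gap, and can't assume it exists in healthier rats or at reduced doses.

Here is what you do. Two weeks ahead of surgery, inject retrorsine intraperitoneally at 30 mg/kg to hold back the rat's own hepatocytes. One week ahead, start the drinking water cycle: seven days with 0.2 mg/L NTBC, four days with 5 mg/L, and repeat. Then deliver 2.5 million human cells intraportally and keep changing bottles by date. Most recipients now reach five months. That is true of the package in one FRG line, and how much each piece adds is an open question.

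Don't stretch the low phase to hurry production. At nine days, you lose about half the rats within six weeks.

Before spending donor cells, rehearse for two months in a few ungrafted rats. Weigh daily, measure enzymes after every phase, and set humane rescue criteria. You want injury without early rescue. If rescue is needed, cut the low phase to five days. If enzymes jump while weight holds, stay with dates. If they move together, you can pilot a low-dose weight trigger in parallel.

Now for your manager. Successful grafts make up roughly 30% of the liver at seven months. Divide the cells required by the human cells recoverable from such a liver, then add animals for deaths and failed grafts. Quote at least nine months including the rehearsal, and order the rehearsal rats first.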